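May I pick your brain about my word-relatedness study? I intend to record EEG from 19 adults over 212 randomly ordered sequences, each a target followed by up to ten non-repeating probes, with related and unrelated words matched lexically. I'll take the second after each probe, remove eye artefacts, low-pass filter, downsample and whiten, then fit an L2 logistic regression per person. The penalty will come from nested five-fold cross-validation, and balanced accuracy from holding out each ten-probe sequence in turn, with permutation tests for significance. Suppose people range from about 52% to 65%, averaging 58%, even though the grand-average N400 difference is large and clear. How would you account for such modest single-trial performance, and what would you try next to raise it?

A grand average and a classifier face very different noise levels. An N400 difference of a few microvolts sits in single-trial background activity of roughly 10 microvolts. Averaging thousands of epochs suppresses that background, whereas the classifier meets all of it on every probe. An accuracy of 58% corresponds to a class separation of about 0.4 standard deviations, entirely consistent with a clear average effect.

One possible concern is optimism from holding out one sequence at a time. However, this keeps probes sharing a target presentation, along with any overlapping epochs, in the same fold, and the penalty is selected by nested validation. Slow drift could help only if it predicted the labels, which random ordering makes unlikely. Whitening should be fitted on training data, but it uses no labels and could hardly manufacture eight percentage points. The estimate should hold for new sequences recorded under the same conditions.

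With up to about 2,100 probes each, sampling error is roughly one to two points, depending on class balance. Someone at 52% may be indistinguishable from chance, but the range up to 65% largely reflects real differences between people.

The modest performance is therefore best explained by ordinary low single-trial signal-to-noise ratio, and the analysis stands. Concentrating on 250 to 600 ms, using xDAWN spatial filtering within folds, or borrowing training data across participants might add a few points. Larger gains should come from combining evidence across several probes bearing on the same decision: five independent responses would give roughly 67%, and ten roughly 74%, at the cost of slower decisions.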